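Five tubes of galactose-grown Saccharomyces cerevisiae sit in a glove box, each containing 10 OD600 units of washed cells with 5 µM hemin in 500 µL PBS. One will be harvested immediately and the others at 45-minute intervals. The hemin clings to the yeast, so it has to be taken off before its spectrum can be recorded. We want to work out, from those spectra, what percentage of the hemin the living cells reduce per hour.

Follow a heme molecule from tube to cuvette. It can be reduced during incubation, reduced during recovery, or reoxidized before reading. Only the first event interests us, so the procedure follows from suppressing the other two.

**Recovery must add no reduction.** This is the decisive requirement. Pyridine frees bound heme, which makes the standard 40% reagent tempting. On cells, however, that strength causes the ferrous peak to keep growing. Leakage of internal reductants is the likely, unproven explanation. The excess has no known size, so it must be prevented. Since 10–20% stays fairly stable even with NaOH, pyridine is the ingredient to lower.

Hence, drain each pellet, resuspend it in 600 µL of 10% pyridine in 0.2 M NaOH, and after 1–2 minutes centrifuge at top speed. Beads, sonication or soaking would defeat the purpose.

**Pyridine can rise once the yeast are gone.** Take 500 µL supernatant, which carries 50 µL pyridine. Adding 375 µL of 40% pyridine in 0.2 M NaOH supplies another 150 µL, and 125 µL PBS completes 1 mL at 20%.

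**Nothing may reoxidize the product.** Even a minute of air costs signal. Use freshly deoxygenated solutions without ferricyanide, and cap 900 µL in a cuvette inside the box. Four scans over 500–600 nm within 15 minutes should coincide. Gains point to leakage and losses to oxygen.

**A fraction needs a denominator.** Finish by adding 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescanning. In a 1 cm cuvette, ferrous heme in µM is 1000 × A557 / 34.7 after blank and baseline subtraction, and the extract held twice that. These constants cancel, leaving:

Percent reduced = 100 × A557 before dithionite / A557 after.

**A rate needs a slope.** Up to about a fifth may look reduced at time zero, so fit all five points against hours.

Verify that doubling the cells doubles the slope and that hemin alone gives no ferrous peak. The pyridine limits are only lightly tested, and agreeing scans cannot rule out reduction completed during the wash.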